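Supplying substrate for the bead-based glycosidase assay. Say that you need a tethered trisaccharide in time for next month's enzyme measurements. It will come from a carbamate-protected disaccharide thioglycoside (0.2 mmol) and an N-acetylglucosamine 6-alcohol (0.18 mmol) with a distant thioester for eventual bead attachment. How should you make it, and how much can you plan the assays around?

1. Keep the sugars apart, because adding NIS/TfOH or p-TolSCl/AgOTf to their mixture yields little substrate.
2. Activate the donor alone in dry dichloromethane over sieves at −78 °C, using AgOTf (0.6 mmol) and, five minutes later, p-TolSCl (0.2 mmol).
3. Add the acceptor slowly only after TLC shows no donor, since this order is what secures the yield.
4. Warm to −20 °C over an hour to complete coupling, then quench with diisopropylethylamine.
5. Expect about 70%, and plan the assays around 0.125 mmol, less deprotection and immobilization losses.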